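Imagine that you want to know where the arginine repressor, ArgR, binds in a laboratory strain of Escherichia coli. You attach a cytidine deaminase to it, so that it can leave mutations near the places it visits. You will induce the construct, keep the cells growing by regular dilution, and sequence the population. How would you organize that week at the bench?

First find your harvest time, taking 24 h as the starting guess. Induce three separate cultures, bank cells at 12, 24, 36 and 48 h, and Sanger-sequence bulk amplicons from two or three known, visibly edited targets.

Why not simply let mutations pile up? With LasR–AIDΔ in Pseudomonas aeruginosa lacking uracil-DNA glycosylase, bulk editing peaks around one day, then declines with passaging. Whether ArgR follows suit is what you are checking. If its signal falls beyond replicate scatter, sequence genomes from the peak. If it doesn't, take the first time point that gives maximal editing.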